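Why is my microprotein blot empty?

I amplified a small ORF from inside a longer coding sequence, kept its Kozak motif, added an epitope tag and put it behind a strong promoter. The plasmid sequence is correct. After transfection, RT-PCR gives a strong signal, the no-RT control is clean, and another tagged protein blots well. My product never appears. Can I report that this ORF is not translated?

Best answer: Calling it untranslated could mistake a cloning artifact for biology. Without native sequence farther upstream, ribosomes may bypass your start codon, Kozak motif notwithstanding. Add back the entire native leader, even if it contains AUGs, because its help can outweigh their cost. Also make a copy with those AUGs mutated. Transfect both beside your original and measure protein and mRNA. More protein at similar mRNA levels implicates the leader. Stay with plasmids, as RNA delivery can narrow the difference and lysates can invert it. This is thinly documented, so rescue isn't guaranteed.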